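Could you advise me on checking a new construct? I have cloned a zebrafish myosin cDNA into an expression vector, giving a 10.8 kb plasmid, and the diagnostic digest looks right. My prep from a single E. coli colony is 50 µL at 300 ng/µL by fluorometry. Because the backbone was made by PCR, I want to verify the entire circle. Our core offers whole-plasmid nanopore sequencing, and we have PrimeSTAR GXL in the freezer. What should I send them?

Most people would send the purified plasmid directly, and you should too.

Extra care is needed when a plasmid is so scarce that it must be amplified first. Outward primers then conceal the bases they cover, which is a reason to use a close inward pair with GXL and sequence its full-circle product. You have 15 µg of purified plasmid, so no amplification is needed and no primer will conceal anything.

1. Dilute an aliquot to the core's requested concentration and submit it for their PCR-free preparation.
2. Ask for the raw reads, the read-length distribution and the assembled consensus.
3. Check for a main peak near 10.8 kb. Substantial peaks elsewhere can indicate multimers, deletions or another plasmid.
4. Align the circular consensus to your map, checking coverage across the insert, both junctions and the backbone.
5. Resolve doubtful differences by Sanger sequencing, particularly in homopolymers and at bacterial methylation sites, where nanopore calls can be less reliable.

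If everything agrees, make a glycerol stock of that clone and proceed.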